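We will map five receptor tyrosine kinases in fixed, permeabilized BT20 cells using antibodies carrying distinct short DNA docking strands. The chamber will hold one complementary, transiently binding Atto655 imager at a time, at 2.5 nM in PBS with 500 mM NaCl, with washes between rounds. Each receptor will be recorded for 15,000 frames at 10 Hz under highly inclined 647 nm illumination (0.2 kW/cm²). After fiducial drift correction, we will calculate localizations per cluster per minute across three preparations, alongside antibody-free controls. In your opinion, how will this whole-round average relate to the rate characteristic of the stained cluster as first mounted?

A docking strand on a fixed receptor spends almost all of its 25-minute round unoccupied. Assuming an association constant of roughly 10⁶ per molar per second, it receives an imager about every 400 seconds, or around four visits of a second or so each. Between visits, and while waiting through other receptors' rounds, it absorbs essentially no red light. Dye bleaching does not accumulate appreciably, because each visitor comes from a large, diffusing reservoir.

The strand itself could be damaged, however. An excited, bound dye can generate reactive oxygen that disables its docking site, and fresh imager cannot repair that loss. To lower the whole-round average by 20%, each of those four visits would need roughly a one-in-eight chance of destroying the site. That is implausibly high for Atto655, a photostable dye and weak sensitizer, at 0.2 kW/cm². An illustrative 1% chance per visit would lower the average by only about 2%.

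The strand could also leave with its antibody during the roughly two hours of imaging and washes. However, antibodies that have survived staining washes generally dissociate slowly, and 500 mM NaCl at neutral pH seldom strips them, so losses should be modest even by round five.

The whole-round average should therefore be close to the cluster's rate as first mounted, probably within roughly 10%, with any bias downward. Comparing early and late localization rates within fixed cluster outlines would show any decline during a round.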